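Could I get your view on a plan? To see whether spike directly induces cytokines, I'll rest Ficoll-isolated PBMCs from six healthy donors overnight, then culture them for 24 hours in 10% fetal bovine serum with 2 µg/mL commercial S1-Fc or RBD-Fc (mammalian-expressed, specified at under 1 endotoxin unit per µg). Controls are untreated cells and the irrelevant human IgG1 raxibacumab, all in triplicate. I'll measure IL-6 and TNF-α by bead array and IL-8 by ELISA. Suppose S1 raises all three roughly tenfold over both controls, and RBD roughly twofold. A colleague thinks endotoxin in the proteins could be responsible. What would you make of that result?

IL-6, TNF-α and IL-8 in this assay mainly report monocyte activation, whatever its trigger. The specification permits nearly 2 endotoxin units per mL in the well, roughly 0.2 ng/mL of lipopolysaccharide. Human monocytes respond to roughly 0.01 to 0.1 ng/mL, particularly when serum supplies LPS-binding protein. Proteins comfortably within specification could therefore produce a tenfold rise. Mammalian expression does not prevent contamination during purification.

Neither control addresses this. Raxibacumab makes simple Fc binding an unlikely explanation, but it is separately manufactured and, if pharmaceutical grade, probably much cleaner. The gap between S1 and RBD does not help either, since different preparations carry different amounts of endotoxin. If spike were entirely inert, a modestly contaminated S1 lot and a cleaner RBD lot could give exactly this pattern in all six donors.

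The result would show that the preparations induce cytokines, but it would not establish that spike does. The colleague's explanation is quantitatively credible and needs a direct test. Each lot should be assayed for endotoxin, with a recovery control for masking, and compared with an LPS dose curve on the same donors' cells. Stimulation should then be repeated with polymyxin B, alongside an LPS control, and with protein cleaned to below roughly 0.01 units per µg. TLR4 blockade alone would be ambiguous, because spike could conceivably use that receptor too. Activity that disappears with endotoxin removal, at matched protein concentration, points to contamination. Activity that survives it but disappears on specific S1 depletion supports an effect of spike.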